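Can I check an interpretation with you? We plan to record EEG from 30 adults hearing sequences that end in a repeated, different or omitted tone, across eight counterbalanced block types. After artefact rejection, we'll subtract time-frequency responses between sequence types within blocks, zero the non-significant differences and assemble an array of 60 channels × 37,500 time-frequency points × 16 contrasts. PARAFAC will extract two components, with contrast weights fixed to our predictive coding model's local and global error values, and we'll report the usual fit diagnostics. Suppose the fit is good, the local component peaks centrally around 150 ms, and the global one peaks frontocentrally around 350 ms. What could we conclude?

My first thought is whether fixing the weights could manufacture the result. Requesting two components guarantees two, but it doesn't guarantee a good fit. Two fixed vectors in 16 contrast dimensions would capture at most roughly an eighth of unstructured variance. Correlated contrasts and thresholding could raise that share, but wouldn't readily produce distinct, physiologically sensible latencies and scalp maps, which you leave free. A single underlying response would tend to give similar or degenerate components, which the diagnostics should expose.

Next I wonder about temporal smearing. A three-cycle wavelet spans roughly 600 ms at 5 Hz and 150 ms at 20 Hz, against your 200 ms separation. Low-frequency components could therefore overlap, but symmetric smoothing mostly broadens peaks and is unlikely to create or reverse that ordering. I would trust the order more than exact onsets.

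I would conclude that the significant contrast responses are well described by your model's local and global errors, with an earlier central component and a later frontocentral one, consistent with mismatch and P3-like activity. That supports the hierarchical predictive coding account, although it doesn't establish that only two processes exist or exclude another model predicting similar contrast weights.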